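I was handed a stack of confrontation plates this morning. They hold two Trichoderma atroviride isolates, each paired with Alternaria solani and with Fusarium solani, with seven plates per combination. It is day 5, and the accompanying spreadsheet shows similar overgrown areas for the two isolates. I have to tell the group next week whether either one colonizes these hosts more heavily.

I can't settle this from area. One isolate might form a thicker mat or creep along the agar under the host, and the spreadsheet would look the same. I need total Trichoderma DNA per colony.

After taking photographs, I'll section one plate per combination to locate the invasion. From the others, I'll take all mycelium inside the host's outline, including the lowest layer. This step matters most, since a plug or light scrape could miss the growth I'm after. Each harvest gets weighed, frozen and homogenized separately before I extract a weighed portion.

For absolute qPCR, I need specific primers with a single-copy target in both isolates. I'll check for no signal from host-only DNA, 90–110% efficiency and no inhibition. Tenfold standards give me Cq = a + b × log10(copies). Copies per colony are then 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass).

I'll compare log10 totals within each host and note sporulation, since spores contribute DNA too. A higher count won't prove killing.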